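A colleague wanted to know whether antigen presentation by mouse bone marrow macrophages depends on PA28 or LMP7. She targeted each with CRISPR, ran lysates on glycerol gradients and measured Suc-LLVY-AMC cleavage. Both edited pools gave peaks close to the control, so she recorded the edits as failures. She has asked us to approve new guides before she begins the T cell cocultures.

Keep those pools, and blot each for both PA28 and LMP7 before choosing cells for coculture. The edits may have worked. Gradient activity can remain nearly normal without PA28α/β, while reports disagree, for unknown reasons, on whether LMP7 loss lowers, preserves or raises cleavage. Selecting by activity could therefore discard the very cells the presentation experiment needs. Assign groups by protein level. Since findings vary between laboratories, run wild-type cells and both known knockouts through your own preparation before giving the peaks any weight.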